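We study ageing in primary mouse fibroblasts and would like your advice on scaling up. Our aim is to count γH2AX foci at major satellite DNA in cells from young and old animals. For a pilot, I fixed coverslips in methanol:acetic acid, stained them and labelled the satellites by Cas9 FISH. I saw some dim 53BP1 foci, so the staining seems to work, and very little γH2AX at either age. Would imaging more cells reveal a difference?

The telling detail is that your cells met acetic acid before they met antibodies. That extracts histones, including γH2AX, whereas 53BP1 can remain faintly visible. Your dim foci therefore do not validate the preparation, and imaging more cells cannot restore the missing signal.

Start again with prechilled methanol for 5 minutes at −20°C. After a PBS wash and a 1% BSA block, give the primary overnight at 4°C and the fluorescent secondary for an hour at room temperature. Only now use fresh 1:1 methanol:acetic acid, for 20 minutes at −20°C. Wash three times in PBS and continue with FISH at 37°C.

Antibody labelling that is already complete withstands the acid with no crosslinker. Focus numbers should change little, though contrast and measured colocalization may decline. Choose thresholds from finished slides and process both ages alike.

This is not established for primary cells, and other groups' experience is mixed. Confirm that fully processed cells reproduce methanol-only counts across an etoposide series, particularly at low doses, and that H2B follows the DNA stain.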